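Dear colleague,

A cell biologist who feeds cells the fluorescent lipid sulfatide would naturally expect to find its breakdown products inside them. In fact, the products largely pass into the medium. Anyone who pours that away and extracts only the cells will underestimate how much was broken down.

Microbiologists can lose their signal the other way round. They stain bacterial films violet, extract the dye with ethanol and measure the liquid. Treated films can retain more dye than controls, so a real increase stays behind in the vial. Both measurements divide the sample in two and overlook the informative part. That brings me to your plan.

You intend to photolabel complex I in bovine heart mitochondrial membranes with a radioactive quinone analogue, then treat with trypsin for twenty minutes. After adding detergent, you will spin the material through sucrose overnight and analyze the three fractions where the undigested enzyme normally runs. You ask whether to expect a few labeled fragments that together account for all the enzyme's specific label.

Your spin also divides the sample, and nothing obliges a signal to follow the bulk of the material. Your three fractions correspond to the extracted cells or the ethanol, and the rest of the tube to the medium or the stained vial. You may well see a few clean bands. But if a labeled piece detaches, their sum will fall short and each one's share will be exaggerated.

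I can't predict that for complex I. It is known for one ryanodine receptor fragment, probably freed by detergent. The warning is that a nicked complex can sediment in its usual place while a large, heavily labeled piece stays near the top.

So examine every fraction and the pellet, with and without competing ligand during labeling. Unlike leftover dye, the extra signal can't simply be added in, since other quinone-binding proteins may contribute. Identify each competable band by mass spectrometry first. Then compare your list with an unfractionated digest of labeled, purified complex I before telling me where the label lies.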